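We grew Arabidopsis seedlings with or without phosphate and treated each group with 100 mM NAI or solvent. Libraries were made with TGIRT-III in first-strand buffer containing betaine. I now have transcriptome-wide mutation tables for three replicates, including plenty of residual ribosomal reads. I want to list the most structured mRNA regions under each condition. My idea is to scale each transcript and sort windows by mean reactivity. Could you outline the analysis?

That sort could fill your list with regions that are merely rich in adenine. You might expect adenine to react best, but provisionally expect it to gain the fewest mutations with this reagent and enzyme. Neither the cause nor the typical size of the gap is established.

Measure it before scaling anything. At sites covered by 1,000 or more reads in both libraries, take the treated rate minus the solvent rate. Plot cumulative distributions of the raw rates by base, and calculate adenine's mean increase relative to the other bases for every condition and replicate.

Next, use your ribosomal reads. Weak signal at adenines known to be exposed and unpaired implicates the measurement. If those adenines still exceed paired ones, consider giving each base its own scale. If they do not, omit adenine constraints from folding, because scaling would magnify noise. Accept a correction only if it recovers the ribosomal structure better.

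Finally, rank 50-nucleotide windows twice, once with all bases and once without adenines. Trust the windows that remain unreactive in both rankings.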